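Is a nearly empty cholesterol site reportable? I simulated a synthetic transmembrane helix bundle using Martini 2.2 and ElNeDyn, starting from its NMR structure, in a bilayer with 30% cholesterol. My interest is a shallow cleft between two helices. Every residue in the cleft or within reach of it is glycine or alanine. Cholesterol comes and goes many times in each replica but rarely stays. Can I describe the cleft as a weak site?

Occupancies like yours come from counting the frames in which cholesterol touches a surface made of backbone and side-chain beads. The elastic network holds only the backbone. Where a tyrosine or another bulky residue borders a site, it can therefore rotate out into the lipid and alter binding while RMSD looks normal. One would then compare its orientation with the atomistic structure and, if the flip were artificial, restrain it throughout production.

Your cleft, however, has only glycine and alanine within reach. Martini 2.2 represents each of these with a single backbone bead, so there is no side chain to swing out. The network already maintains the shape of this surface, and no extra restraint or rerun is needed.

Go ahead with the ordinary analysis. Discard equilibration, fix a contact cutoff, and divide the occupied frames by the total in each replica. Report the mean and spread, and check that a modest change of cutoff leaves the conclusion intact. With so many arrivals and departures, you can reasonably call the site weak in this model.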